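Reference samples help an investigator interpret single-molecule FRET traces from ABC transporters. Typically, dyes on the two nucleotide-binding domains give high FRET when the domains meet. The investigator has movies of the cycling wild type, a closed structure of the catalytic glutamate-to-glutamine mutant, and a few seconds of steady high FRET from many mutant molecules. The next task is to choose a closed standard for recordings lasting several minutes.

Calling this mutant locked would confuse abundance with persistence. A molecule that closes for half a minute between brief openings yields a closed structure and steady short traces, yet almost never stays shut for five minutes. Wild type remains closed for roughly 1/k_hydrolysis + 1/k_reopening, and the mutant for 1/k_reverse, the time needed to undo closure. With fast hydrolysis and similar opening rates, the mutation gains nothing. In other transporters it holds for tens of minutes. Vanadate is also variable and can leave a population largely open.

Test both traps, therefore. Keep mutant, wild type plus 1 mM orthovanadate, and untreated wild type in 5 mM Mg-ATP with saturating substrate. Once the high-FRET fraction levels off, record it. Then lengthen the frames and dim the laser until traces span the period you need. Report molecules that never close, and time the closed dwells of the rest. Obtain the bleaching rate from irreversible losses and apply 1/τ_closed = 1/τ_observed − k_bleach. Choose a trap only if it clearly outlasts untreated wild type and exp(−t/τ_closed) leaves enough molecules closed at your recording length t.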